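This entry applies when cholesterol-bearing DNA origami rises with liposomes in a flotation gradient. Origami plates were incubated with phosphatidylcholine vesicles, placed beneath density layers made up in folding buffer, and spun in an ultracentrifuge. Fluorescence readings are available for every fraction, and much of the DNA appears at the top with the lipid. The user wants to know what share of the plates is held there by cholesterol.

Magnesium from folding buffer can bridge DNA to lipids, floating even unanchored plates. NaCl added only to the sample may lose its effect as vesicles enter magnesium-containing layers. Exchange the plates into magnesium-free 50 mM HEPES, 500 mM NaCl, pH 7.6, which can preserve folding, and use it for the vesicles and every layer. Run any follow-up gel cold, without magnesium in the agarose or tank. This advice comes from gel assays, where laboratories' results are mixed, so confirm folding microscopically and check that anchor-free plates stay at the bottom.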